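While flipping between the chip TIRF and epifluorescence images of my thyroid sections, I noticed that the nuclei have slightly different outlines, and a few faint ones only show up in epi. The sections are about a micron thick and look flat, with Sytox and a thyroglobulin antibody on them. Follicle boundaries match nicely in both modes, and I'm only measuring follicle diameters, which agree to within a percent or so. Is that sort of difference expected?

Yes, that is expected, and it doesn't affect your follicle measurements. The evanescent field excites only roughly the first 100 to 200 nm above the waveguide, whereas epifluorescence excites the whole micron. TIRF therefore shows each nucleus where it meets the bottom of the section, and epi shows a projection through the full thickness. Because nuclei are rounded, those outlines differ slightly. A nucleus that only grazes the top of the section will be faint in epi and absent in TIRF.

Follicles are tens of microns across or more, so their boundaries barely shift over that depth. Matching boundaries and diameters that agree to about a percent are good evidence that both modes are giving you the same answer. Carry on, using one mode and one boundary definition throughout, such as the edge of the thyroglobulin-positive colloid. If you later want nuclear counts, use epi, since it includes the nuclei that don't reach the chip surface.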